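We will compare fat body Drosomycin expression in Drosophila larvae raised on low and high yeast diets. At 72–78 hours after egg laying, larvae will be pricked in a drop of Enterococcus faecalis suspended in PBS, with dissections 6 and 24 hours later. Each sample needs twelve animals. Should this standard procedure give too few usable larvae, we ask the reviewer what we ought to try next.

Review: I would look first at the moment of puncture, when a container under pressure acquires an outlet. An opening made to let something in can also let the contents out, however neatly it is made.

In these larvae, gut and fat body regularly burst through a wound made in PBS, and you should expect the same in your suspension. A poor yield could easily be blamed on the dose or the operator, and you might spend weeks diluting bacteria and retraining people while still losing the tissue you need.

Your fallback should be to change the medium to mineral oil. Experience at the bench is that organs stay inside under oil, though nobody has established why or measured the gain. Dip rinsed larvae briefly in the bacteria at an OD600 of 10, then move them to 50 µL of oil on a pad of about eight parafilm sheets. The coating still infects. Prick laterally in abdominal segment 7 or 8, and leave the larvae in the oil on ice for ten minutes before returning them to their diets. Sterile-wounded and unwounded controls go into clean oil and get the same chilling. If tissue still often protrudes, make sure that oil covers the puncture site, and only then adjust needle depth.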